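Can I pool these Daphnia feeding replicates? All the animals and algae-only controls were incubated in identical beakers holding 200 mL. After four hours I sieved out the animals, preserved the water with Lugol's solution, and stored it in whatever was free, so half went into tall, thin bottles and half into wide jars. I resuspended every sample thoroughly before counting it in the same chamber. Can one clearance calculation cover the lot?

Yes, pool them. Container shape matters while Daphnia are feeding, because water that is deeper relative to its width slows their swimming and reduces clearance. Yours all fed in identical beakers at the same fill, and they were gone before the water reached the assorted containers. Storage shape could not have affected their behaviour.

For each beaker, take the natural logarithm of mean final control density divided by final grazed density, multiply by 200 mL, and divide by animal number and four hours. Then average the replicates as usual.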